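A mouthwash that performs poorly might suggest that its antiseptic, cetylpyridinium chloride, is weak. Yet the more plentiful preservative, benzoate, can hold the antiseptic back, probably by gathering it into clusters and leaving less free to act.

Sorbitol, used to adjust osmolarity around isolated lymph vessels, misleads in a similar way. It slows their contractions by itself, possibly through metabolism, so even the controls are sluggish. Each additive has a humble job but is abundant enough to suppress the activity under study.

Worked case.

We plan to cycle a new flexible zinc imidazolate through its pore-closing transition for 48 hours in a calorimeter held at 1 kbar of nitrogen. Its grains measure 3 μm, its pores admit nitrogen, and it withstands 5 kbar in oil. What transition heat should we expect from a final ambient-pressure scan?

The medium is again in vast excess, with access to the working material, so weak effects may become large. As benzoate takes antiseptic out of service, nitrogen may sideline crystals, and the fresh value would then be too optimistic.

Neither parallel predicts lasting damage, but the related ZIF-4 suffers it within hours, far below published collapse pressures. Its transition moves up tens of kelvin, probably through retained gas, and much of it stops transforming, partly by turning into a dense polymorph.

Suspect a weak, displaced peak, and check by exposing fresh portions for increasing periods. Regard each as a new material, measuring its ambient transition and its phase fractions by diffraction before normalising or combining results.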